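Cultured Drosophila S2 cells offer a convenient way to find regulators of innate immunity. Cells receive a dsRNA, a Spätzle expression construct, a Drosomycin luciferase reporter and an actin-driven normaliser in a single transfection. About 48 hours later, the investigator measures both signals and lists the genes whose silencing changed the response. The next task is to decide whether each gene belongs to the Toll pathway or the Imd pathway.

Pathway membership is best tested upstream of the transcription factors. The familiar scheme places Dorsal and Dif under Toll and Relish under Imd, making Relish look like a natural negative control. In this assay, however, silencing either Relish or Dorsal removes most induction, whereas silencing Dif, PGRP-LC, Imd, Tab2 or Kenny largely spares it. A need for Relish is therefore insufficient evidence of Imd signalling or contamination.

Use MyD88 knockdown to block the response and Imd or Kenny knockdown to establish specificity. Verify that the latter dsRNAs suppress an Attacin A reporter after four hours with heat-killed E. coli. When silencing a candidate raises the signal, co-silence MyD88 or Imd to learn which adaptor the increase requires.

Not every laboratory finds the same pattern, so run all these knockdowns before screening. Express each reporter-to-normaliser ratio as a percentage of the induced GFP dsRNA ratio, taking uninduced wells as the floor. Recalibrate whenever the stock, promoter or stimulus changes. The pattern should not be extended to adult flies, where Dif is the principal Toll effector.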